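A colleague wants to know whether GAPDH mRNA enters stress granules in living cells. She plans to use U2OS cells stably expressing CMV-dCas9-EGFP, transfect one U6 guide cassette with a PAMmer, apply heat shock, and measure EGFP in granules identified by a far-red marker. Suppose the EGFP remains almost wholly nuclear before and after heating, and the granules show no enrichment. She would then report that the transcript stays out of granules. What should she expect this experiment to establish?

That report would mistake a lack of labeling for a lack of RNA. In this kind of line, one cassette plus PAMmer can fail to label cytoplasmic GAPDH visibly, because guide dose can limit dCas9 relocation. The granules could then look empty whatever they contain.

She should first establish labeling in unheated cells. She can keep the spacer and put three or six tandem cassettes on one mCherry plasmid, comparing it with one cassette. Each needs PAMmer and a copy-matched non-targeting control, at 500 ng total plasmid per well of a 24-well plate. At 24 hours, she should measure absolute cytoplasmic intensity and the cytoplasm-to-nucleus ratio in mCherry-positive cells.

With a usable spacer, she can expect a higher ratio and dimmer nucleoli as copies increase. Extra guide might also release nucleolar dCas9 without target binding, so an equal shift in the control counts as nonspecific. Targeting needs smFISH confirmation, and both checks should be repeated under heat shock.

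She should draw no conclusion about granule entry until the label passes those checks.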